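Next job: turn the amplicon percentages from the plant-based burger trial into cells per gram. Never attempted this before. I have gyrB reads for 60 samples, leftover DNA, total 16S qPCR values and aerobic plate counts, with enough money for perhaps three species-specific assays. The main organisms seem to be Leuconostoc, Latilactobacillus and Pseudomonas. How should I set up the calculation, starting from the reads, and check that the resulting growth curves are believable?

I would multiply each taxon's read fraction by total bacterial genomes per gram, then check the result with your three assays. Report it as genome equivalents per gram, since DNA includes dead cells.

First remove contaminants and off-target reads, but keep parE, a paralogue often co-amplified by broad gyrB primers. It can supply most Leuconostoc reads, a smaller share for Latilactobacillus sakei and none for Pseudomonas, so dropping it could undercount Leuconostoc severalfold and inflate the others. Classify against labelled references for both genes. Divide each taxon's gyrB plus parE reads by all bacterial reads of both genes, including unassigned ones. Don't halve counts for taxa yielding both, or apply a copy-number correction to these fractions.

Next, multiply 16S copies per reaction by any DNA dilution factor and by elution volume over template volume, then divide by the grams of burger actually represented in the extraction. Divide that by the community's mean 16S copy number, which is the sum of each taxon's fraction times its rrnDB value. Expect about four for Leuconostoc and five to seven for the other two. For example, 600 million copies per gram, a mean of six and a 30% share give 30 million genomes per gram.

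Another trap is that universal 16S primers can amplify plant chloroplast and mitochondrial DNA, inflating early totals and flattening the curves. Check your primers and sequence a few early 16S products. If plant signal is substantial, repeat the qPCR with primers that exclude it.

Spend the money on single-copy assays for the dominant species in each genus, using genomic DNA standards, 90 to 110% efficiency and a tenfold dilution to check inhibition. Run all 60 samples if possible, or 12 to 15 spanning the trial. The calculated values are semiquantitative, and Leuconostoc can still read low, so compare them with qPCR on log scales for each species. A steady offset can be calibrated out, but if it varies, use the specific qPCR directly.

Finally, plot log values for each replicate alongside the plate counts. Agreement within about 0.5 to 1 log and a plateau near 8 to 9 logs per gram are believable. Higher DNA estimates suggest dead cells or poor growth of lactic acid bacteria on your plates. Lower ones suggest extraction losses, which you can measure by spiking known cell numbers into spare burger.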